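Counting actin cups is meant to reveal how much fluid Hydra cells are swallowing. Yet the channel blocker gadolinium multiplies the cups without detectably adding dye-filled vesicles. Perhaps the cups stall, or perhaps the dye stays dim in poorly acidified vesicles. Either way, the count overpromises the measurable yield.

Bacillus spores offer a similar surprise. Nearly all may keep the resistance marker of a plasmid encoding a fluorescent surface protein, while many remain dark, possibly because plasmid copies vary. Glowing also requires making, folding and attaching the protein. Both checks certify a beginning and leave the finish unexamined.

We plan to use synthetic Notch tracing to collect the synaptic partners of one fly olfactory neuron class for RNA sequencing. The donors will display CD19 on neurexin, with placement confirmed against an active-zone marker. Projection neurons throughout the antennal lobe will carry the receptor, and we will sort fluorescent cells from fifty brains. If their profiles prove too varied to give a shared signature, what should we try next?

Ligand at active zones corresponds to the cups and the resistance marker, while a pure collection of partners corresponds to filled vesicles and glowing spores. Purity may therefore be overestimated. Unlike those shortfalls, though, this failure adds unwanted cells, so deeper sequencing would only describe the impostors better.

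Well-enriched neurexin ligands can mark projection neurons from unrelated glomeruli, the lobe's synaptic compartments, probably through ligand remaining at nonsynaptic contacts. Not every laboratory sees this, so examine intact brains before sorting again. With a membrane-bound reporter, count labelled neurons whose dendrites occupy one glomerulus other than the donors'. Do the same with synaptobrevin and syndecan fusions, the best-supported alternatives, and with flies lacking the ligand's driver. Sort only with a ligand that marks the expected partners while leaving mismatched neurons at that background level.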